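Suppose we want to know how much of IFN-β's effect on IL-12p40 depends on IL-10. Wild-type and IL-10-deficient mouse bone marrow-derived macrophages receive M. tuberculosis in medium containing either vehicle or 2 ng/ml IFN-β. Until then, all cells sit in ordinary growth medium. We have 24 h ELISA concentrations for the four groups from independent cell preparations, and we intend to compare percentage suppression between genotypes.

A hasty calculation would get the direction wrong if it assumed suppression in cells exposed to IFN-β 8–12 h before infection. Such pretreatment can raise p40 and TNF-α even while raising IL-10. Here, however, interferon and bacteria arrive in the same medium. The lead is zero, and the intended calculation is appropriate.

To derive it, let B be the p40 concentration that a genotype produces with infection alone. Interferon multiplies this by a factor R, so the treated concentration is T = B × R. Hence R = T/B, and percentage suppression is 100 × (1 − R).

Removing IL-10 raises B. The absolute drop, B × (1 − R), therefore mixes the baseline with the interferon effect, whereas the ratio cancels the baseline.

Calculate R for each genotype within each preparation, then compare the genotypes across preparations. Expect wild-type cells to lose roughly two thirds of their p40. A ratio nearer one in deficient cells supports IL-10 dependence, and any remaining suppression points to an IL-10-independent contribution.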